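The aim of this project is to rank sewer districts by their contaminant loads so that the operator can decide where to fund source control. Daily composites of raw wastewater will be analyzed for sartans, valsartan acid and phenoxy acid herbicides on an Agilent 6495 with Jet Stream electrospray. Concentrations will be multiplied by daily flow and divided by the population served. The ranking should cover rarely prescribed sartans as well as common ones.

Loads cannot be ranked reliably if the scarcer drugs go unquantified, so the principal analytical decision is to use 1 mM ammonium fluoride in the mobile phase. Relative to the customary 0.1% formic acid, it increases the [M+H]+ response of most sartans approximately tenfold on at least one 6495 with this source. The herbicides, detected as [M−H]−, vary by only about 20–40%, with no assured advantage for fluoride.

1. Each filtered 100 mL sample, at pH 6.5–7.5, will receive labeled surrogates and pass through a 150 mg mixed-mode weak anion exchange cartridge.

2. The cartridge will be rinsed with 10 mL of water, dried, and washed with 5 mL of methanol to remove neutrals and bases. Acids will be collected in 2 mL of 98:2 methanol:ammonia, prepared from 7 M methanolic ammonia. The eluate will be evaporated, brought to 1 mL and treated with 20 µL of formic acid.

3. A single 2 µL injection will cover sartans in positive mode and herbicides in negative mode. Sartan quantification limits in solvent are a few tenths of a ng/mL. Sewage limits will be measured directly, as a tenfold improvement there has yet to be demonstrated.

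4. Before routine analysis, an extract spiked at 5–10 ng/mL will be injected three times with each additive, at 2 µL, on the same column with the same gradient and source settings. Lines will be flushed between additives and windows broadened for retention shifts. Areas and signal-to-noise will be compared on the weaker transitions.

5. Most acids in these extracts respond within about 20% of solvent standards. Valsartan acid loses around a third of its signal, although that is less than after generic HLB extraction, and will be corrected with its labeled surrogate.

Formic acid is the fallback if the limiting compounds gain no signal-to-noise in step 4. In every other case, district loads will be calculated from the ammonium fluoride method.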